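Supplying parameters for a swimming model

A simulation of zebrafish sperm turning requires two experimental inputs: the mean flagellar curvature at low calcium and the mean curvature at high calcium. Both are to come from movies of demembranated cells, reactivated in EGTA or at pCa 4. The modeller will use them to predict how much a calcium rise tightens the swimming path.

A rushed model may predict that calcium stops sperm when it should turn them. The error enters when ATP is chosen for rapid beating in EGTA. Increasing ATP trades the number of active flagella for speed, and at pCa 4 activity can vanish by 150–200 µM. Motionless tails cannot supply the mean curvature of a beat.

The inputs therefore require a preliminary titration. Hold ADP at 50 µM, which reduces frequency variation, and examine 50, 100, 150 and 200 µM ATP in each solution. Assess the active fraction independently of frequency. Collect both inputs at the concentration yielding the most steady beating in calcium, which is likely to be near 50 µM. Because this range has little independent confirmation, verify it in the buffer actually used.

For each flagellum, pool tangent angles from five or more frames covering a cycle and fit θ(s) = κs + b, where s is arc length. Give the modeller |κ| together with the active fraction. Realistic beat frequencies must come from intact sperm, which beat much faster.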